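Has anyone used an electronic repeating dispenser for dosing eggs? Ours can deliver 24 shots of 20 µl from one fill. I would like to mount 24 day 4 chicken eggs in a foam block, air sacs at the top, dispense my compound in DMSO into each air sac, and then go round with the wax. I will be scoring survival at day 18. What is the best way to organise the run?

Seal each egg and lay it on its side immediately after its shot, before you touch another. Early chick embryos die more often if they are left upright after air sac DMSO, even for a few minutes, and your foam block would keep them waiting however accurate the dispenser is. Those deaths could pass for compound toxicity. Going egg by egg has a good practical record, though the gain has never been quantified. Keep the dispenser, swap the block for a horizontal rack, and incubate flat, with turning, before and after dosing.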